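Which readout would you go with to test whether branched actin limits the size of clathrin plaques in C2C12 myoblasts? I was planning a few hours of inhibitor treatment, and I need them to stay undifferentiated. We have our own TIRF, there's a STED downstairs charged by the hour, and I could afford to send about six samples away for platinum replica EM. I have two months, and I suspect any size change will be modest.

I would use STED on fixed cells, after working out the conditions on your TIRF. Many plaques are near the diffraction limit, so TIRF can miss modest changes or merge neighbouring pits, while six EM samples leave no room for failure.

Spend two weeks piloting the treatment and confirming that your myoblasts have enough plaques, since these are more prominent in myotubes. Grow them below about 60% confluence in 10 to 20% FBS, but treat in 0.1%, because much branched actin can survive CK-666 in full serum and hide a modest effect. Start with 100 µM for four hours against DMSO or CK-689 in the same medium, as low serum itself can enlarge plaques. Avoid overnight starvation, which encourages differentiation. Four hours is probably safe, but check myogenin against cells in growth medium. If they detach or differentiate, keep the serum and assume partial inhibition. Confirm loss of lamellipodia with phalloidin, though branched actin may still persist at plaques.

Then stain clathrin heavy chain on #1.5H coverslips, using STAR RED or a similar dye for 775 nm depletion. Image the ventral membrane with roughly 20 nm pixels, taking 15 to 20 cells per condition in four independent experiments. Budget about 15 to 20 hours. Measure plaque area, number and coverage blind, with experiments as your replicates.

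If STED proves too expensive, integrated clathrin intensity in TIRF is a useful proxy for size. EM is better if you need to distinguish flat lattices from clustered pits, so use your six samples as three control and treated pairs for confirmation. Score branched actin at the lattices too, since a negative result is inconclusive if it remains common. Ask about turnaround now, as it could consume much of your two months.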